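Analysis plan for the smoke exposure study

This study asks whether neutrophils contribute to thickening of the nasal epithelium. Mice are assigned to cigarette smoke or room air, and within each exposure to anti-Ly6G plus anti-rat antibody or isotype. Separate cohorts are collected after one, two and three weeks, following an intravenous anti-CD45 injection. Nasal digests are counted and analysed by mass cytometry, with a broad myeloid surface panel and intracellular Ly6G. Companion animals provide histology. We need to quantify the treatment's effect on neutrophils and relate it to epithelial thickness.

Depletion will be assessed separately for Siglec-F+ and Siglec-F− neutrophils at all three collections. Prolonged treatment can lower the positive population more consistently, so merging them into one cluster could disguise which cells the histology comparison actually tests.

1. We will confirm that the panel includes Siglec-F, then retain live, single leukocytes lacking the intravenous label. Neither Siglec-F nor CD11c will be used for exclusion, because nasal neutrophils can express both.

2. Neutrophils will be defined by CD11b and intracellular Ly6G, as the treatment blocks surface detection. Cells with Siglec-F but no Ly6G will be assigned to the eosinophil gate.

3. We will divide neutrophils using a control stained without the Siglec-F antibody, and preserve this division even if automated clustering joins them. In isotype animals, we will check that the positive cells have more CXCR2, CD11c and CD49d and less CD62L.

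4. Each subset's absolute number will be estimated as its fraction of live single-cell events multiplied by the digest's viable cell count. Frequencies and totals will also be tabulated.

5. Within each exposure and week, subset depletion will equal 100 × (1 − mean number with anti-Ly6G / mean number with isotype). We will give 95% confidence intervals, treating mice as the replicates. Any success criterion will apply to each subset individually. Blood, marrow and spleen will not serve as substitutes, since they contain too few Siglec-F+ neutrophils.

6. Conclusions will name the subsets that fell and the duration of their loss. Reduced thickening will implicate a depleted subset, without establishing sole responsibility, because the antibody binds both. Unchanged thickening will leave open the role of any subset that persisted.

The evidence for differential depletion is narrow, and experience elsewhere is inconsistent. We will therefore estimate the difference between subsets without assuming its direction. If controls contain very few Siglec-F+ neutrophils, we will document that and rely on totals.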